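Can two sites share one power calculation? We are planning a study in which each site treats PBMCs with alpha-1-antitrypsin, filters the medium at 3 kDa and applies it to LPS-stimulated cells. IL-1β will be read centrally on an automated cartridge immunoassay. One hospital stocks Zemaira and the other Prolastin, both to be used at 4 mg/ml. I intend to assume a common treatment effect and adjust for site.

A common effect is unlikely, because your Prolastin site may have nothing to detect. Suppression by these filtrates goes with the protein's free Cys232 thiol. Zemaira has plenty, consistent with the reducing step in its purification, and Prolastin has little. With equal recruitment, your pooled effect could be about halved, and adjusting for site cannot separate hospital from product.

Have every lot buffer-exchanged and tested in a fluorimetric thiol assay beside a known active lot. Thiols per molecule equal blank-corrected thiol molarity divided by protein molarity, which is about 77 µM at your dose. Then send one thiol-rich lot to both hospitals.

At each site, pilot that lot against Prolastin within the same donors, including untreated-cell, oxidized-protein and cell-free filtrates as controls. Base recruitment on this pilot. It also serves as your own check, since the thiol relationship rests on few donors and has no established cutoff.

If a colleague defends Prolastin using ATP-triggered release, remember that oxidized antitrypsin is active in that assay, so the order of products reverses.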